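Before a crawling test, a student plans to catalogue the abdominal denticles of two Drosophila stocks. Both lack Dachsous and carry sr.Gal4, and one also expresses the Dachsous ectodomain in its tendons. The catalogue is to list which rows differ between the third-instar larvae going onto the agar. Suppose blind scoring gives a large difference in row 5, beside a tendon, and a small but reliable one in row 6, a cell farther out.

**1. When would row 6 need an extra control?**

It would need one if offered as evidence of signal range. In mutant larval skin, weak distant shifts occur even without the binding partner, so that claim requires partner-lacking larvae with and without the transgene.

**2. Does this catalogue need those larvae?**

No. It records only how the stocks differ, and a larva crawls on its altered denticles whatever turned them.

**3. Which rows should the student list?**

The student should compare the stocks directly and list every reliably altered row, including both 5 and 6.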